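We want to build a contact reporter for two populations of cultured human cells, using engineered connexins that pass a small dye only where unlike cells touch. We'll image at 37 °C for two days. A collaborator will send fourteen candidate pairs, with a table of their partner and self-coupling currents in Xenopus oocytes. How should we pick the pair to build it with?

The table will invite you to filter on measurements made in a different host from yours. Such tables look like lists of fixed protein properties, but an interaction can appear in one cell type and be undetectable in the next.

If you crossed out every self-coupler, frog cells would be choosing your human-cell reporter, and you might settle for a weak pair while a better one sat in the freezer. At least one engineered connexin self-couples in oocytes but not detectably in mammalian cells. Why, and how many others do likewise, is unknown.

Shortlist on partner coupling, and read each self-coupling entry as a request for a mammalian test. Co-plate green and far-red tagged HEK293FT populations and count dual-labelled single cells by flow cytometry, using about six replicates and known incompatible controls. Confirm the best by dual patch clamp in cells lacking Cx43 and Cx45, and check there that your dye passes between partners. Pick a pair with both self-pairings at background, whatever the table says, and ask for a redesign only where unwanted coupling persists in mammalian cells.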